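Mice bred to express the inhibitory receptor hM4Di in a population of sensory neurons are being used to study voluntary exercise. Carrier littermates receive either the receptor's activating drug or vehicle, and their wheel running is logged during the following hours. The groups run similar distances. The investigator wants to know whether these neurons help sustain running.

**1. Why does the similarity leave the question open?**

Both groups express the receptor. If expression alone disrupts the neurons, both may already run too little, and adding mice cannot expose that. An analogous defect can occur in unilluminated worms expressing miniSOG in touch cells. Evidence varies among labs and may not extend to these mice, so it needs a direct check.

**2. What should the investigator measure?**

Give drug or vehicle to carriers and transgene-free littermates. Record them undisturbed during their active phase, confirming that the setup detects a known reduction in running. Above all, calculate vehicle carriers minus vehicle noncarriers, using distance rather than reflexes. Then subtract the drug effect in noncarriers from that in carriers. Use confidence intervals accounting for litter and day.

**3. How does the baseline decide the interpretation?**

If vehicle carriers already run less, the null cannot show that the neurons are dispensable. Try independent or lower-expression lines, since the insertion might be responsible. If they match noncarriers and the drug alone does nothing, the original comparison is valid.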